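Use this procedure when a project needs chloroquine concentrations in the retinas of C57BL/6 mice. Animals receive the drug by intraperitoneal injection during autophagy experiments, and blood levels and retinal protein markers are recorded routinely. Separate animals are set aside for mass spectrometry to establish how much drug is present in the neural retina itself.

1. Plan to fix these eyes briefly. Chloroquine concentrates in melanin, which clings to unfixed retina. A 1% trace of tissue a hundred times richer in drug doubles the result.
2. Take any fluids after euthanasia but before removing the eye, so it keeps its shape.
3. Immerse the globe in 2 mL of 10% neutral buffered formalin at room temperature to firm the layers. Ninety minutes suits rats, so try shorter times too, aiming for tissue that is neither soft nor brittle.
4. Remove the front of the eye, lens and vitreous, quarter the cup, and ease the retina away. Discard darkly flecked pieces and check sections, as absorbance overlooks small amounts of pigment.
5. Weigh and extract, using a solvent proven on drug-loaded melanin, because neutral solvents can leave most bound drug behind.
6. Establish recovery yourself, since the modest losses expected in pigmented rats are unconfirmed here. Calculate 100 × fixed/fresh concentration using the undivided posterior wall from opposite eyes. This will not detect drug moving between layers.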